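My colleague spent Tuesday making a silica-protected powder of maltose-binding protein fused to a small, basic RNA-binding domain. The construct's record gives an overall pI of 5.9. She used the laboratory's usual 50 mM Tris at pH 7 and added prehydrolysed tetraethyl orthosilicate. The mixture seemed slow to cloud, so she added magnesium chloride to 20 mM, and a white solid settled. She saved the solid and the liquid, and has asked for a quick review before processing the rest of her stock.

The overall pI of 5.9 is what matters most in this record. An acidic construct can give essentially no filterable product in Tris even when one domain is basic. The white solid offers little reassurance, because magnesium can bring down material while most of the protein stays in the liquid. She should assay the liquid she saved and postpone the large batch.

Her next attempt should use protein exchanged into 50 mM glycine at pH 7.4, with neither Tris nor magnesium. Nearly complete capture is possible this way, although it is not established for proteins generally. The pH needs watching because glycine provides little buffering there.

She should test 1 mL at 1 mg/mL against Tris alone and Tris with 20 mM calcium chloride, the better reserve option. Each needs a protein-free blank and precursor at 1:50. An hour later, she should spin at 14,500 × g and wash with water. Subtracting the protein in supernatant and wash from the input, then dividing by the input, gives capture. The highest value determines what she scales up.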